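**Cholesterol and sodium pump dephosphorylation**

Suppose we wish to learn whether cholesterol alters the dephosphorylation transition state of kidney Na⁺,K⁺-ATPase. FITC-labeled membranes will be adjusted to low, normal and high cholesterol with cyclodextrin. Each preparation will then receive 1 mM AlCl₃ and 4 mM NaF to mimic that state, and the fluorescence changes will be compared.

These amplitudes are useful only if they reflect conformation. In the related gastric proton pump, the same label and mixture give a steep and quite possibly spurious decline, far beyond the roughly 8% changes seen with other phosphate analogs. Whether this carries over to the kidney preparation must be checked, or a difference in interference could be credited to the transition state.

At each cholesterol level, add the mixture to both native and denatured labeled membranes. Test free dye as well, holding pH constant throughout. A decline in denatured membranes or free dye signals interference.

Next, establish whether the native response shares the concentration dependence and time course of inhibition. Activity is measured with p-nitrophenyl phosphate, as the labeled pump cannot bind ATP. Loss of activity at one dose is not sufficient.

Compare aluminum amplitudes across cholesterol levels only when every preparation has flat controls and a response that parallels inhibition. Otherwise, restrict fluorescence to beryllium fluoride, magnesium fluoride and true E2P, and assess cholesterol's effect on the transition state by a structural method.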